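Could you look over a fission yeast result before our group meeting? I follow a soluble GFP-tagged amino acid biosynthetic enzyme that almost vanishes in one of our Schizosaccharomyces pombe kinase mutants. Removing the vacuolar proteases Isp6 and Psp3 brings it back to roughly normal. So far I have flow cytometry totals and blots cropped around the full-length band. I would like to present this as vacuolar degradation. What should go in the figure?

The most useful panel would show where the recovered enzyme sits. Your measurements count it equally whether it is trapped in vacuoles or spared in the cytoplasm. In budding yeast, losing vacuolar proteolysis can restore a protein with no visible vacuolar entry. Altered nutrient signaling is a possible but untested reason, and you will have to check whether your cells behave similarly.

Label vacuoles with FM4-64 in the parent and kinase mutant, each with and without the proteases. Take optical sections, since these vacuoles are small, and measure GFP inside and outside them. A true substrate should build up inside when the proteases are gone.

Next, uncrop your blots. GFP outlasts its fusion partner in vacuoles, so the kinase mutant with working proteases should show green vacuoles and a protease-dependent fragment around 27 kDa.

Also add lanes with and without lambda phosphatase. If rescue removes a phosphatase-sensitive shift, suspect that the degradation trigger has changed.

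Keep your conclusion if you see both vacuolar buildup and GFP release. If the enzyme returns to the cytoplasm, say that its loss requires these proteases, perhaps indirectly.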